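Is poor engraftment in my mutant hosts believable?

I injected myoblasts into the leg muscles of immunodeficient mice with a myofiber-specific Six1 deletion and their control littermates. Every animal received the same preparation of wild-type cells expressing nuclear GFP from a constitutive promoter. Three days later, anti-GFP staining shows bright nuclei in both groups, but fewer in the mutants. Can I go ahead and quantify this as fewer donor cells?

Yes. A stain can exaggerate cell loss when the counted cells carry a mutation that lowers their marker, as may happen with PAX7 in progenitors lacking Six genes. In that case, bright controls cannot vouch for detection in the mutant, and the stain needs optimizing on mutant tissue.

Your counted cells are wild type, come from one preparation, and make GFP from a constitutive promoter. The deletion belongs to the host and removes no regulator from the donor cells. Your existing stain is suitable.

Sample sections at regular intervals through the whole graft, because injected cells spread unevenly. Process both groups together, and use uninjected muscle to set the background threshold. Count GFP-positive nuclei blind to host genotype, then calculate one value per mouse. If donor cells have fused with fibers, score those fibers separately, since nuclear GFP can reach neighboring host nuclei.

If the difference holds across animals, report fewer donor cells in mutant hosts at three days. Separating survival from proliferation will take additional assays.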